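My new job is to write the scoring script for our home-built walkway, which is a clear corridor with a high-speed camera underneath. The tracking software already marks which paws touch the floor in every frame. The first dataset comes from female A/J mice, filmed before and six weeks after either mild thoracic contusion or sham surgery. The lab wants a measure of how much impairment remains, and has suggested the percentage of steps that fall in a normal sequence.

That suggestion is essentially CatWalk's regularity index, and changing the camera won't change how A/J mice walk. They can score about 50% before anyone operates, and their paw placement is already unusual. A mild lesion might add nothing detectable, so even a before-and-after comparison could falsely suggest full recovery.

I should measure how they support themselves instead. I'll count frames in which the only contacts are the two forepaws or the two hindpaws, divide by all analyzed frames, and multiply by 100. That gives girdle support, my main outcome. The percentage of frames with all four paws down will be my second.

I need three or more nonstop passes averaged per mouse per session. Then I'll compare changes in injured and sham mice, allowing for a shift in either direction. I'll also model speed, because dawdling puts more paws on the floor.

The case for these readouts is slim and comes from males at eight weeks. I'll verify that they separate our groups and agree with open-field Basso scores before making them the script's default.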